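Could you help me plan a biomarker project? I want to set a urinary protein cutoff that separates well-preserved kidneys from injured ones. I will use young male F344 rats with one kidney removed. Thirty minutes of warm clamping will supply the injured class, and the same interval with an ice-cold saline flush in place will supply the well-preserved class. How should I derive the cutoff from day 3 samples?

Fix the classes first, because yours could be reversed. By day 3, clamped kidneys are recovering, while those flushed with cold saline remain more injured, possibly in part from the vessel surgery. Switch to histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C, which injures less than saline. Results differ between labs, so check your flushed rats against unflushed ones with identical vessel surgery. Even HTK does not guarantee a well-preserved kidney. Add shams, assign classes by blinded necrosis scores supported by urea and creatinine, and fit your cutoff to those classes.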